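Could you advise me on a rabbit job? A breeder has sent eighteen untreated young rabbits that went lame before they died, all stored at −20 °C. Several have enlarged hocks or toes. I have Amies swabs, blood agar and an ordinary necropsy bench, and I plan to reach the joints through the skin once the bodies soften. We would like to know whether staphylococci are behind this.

Staphylococci also live on rabbit skin, so your answer depends on keeping surface bacteria off the swab. The customary quick searing can leave survivors under fur. Put alcohol ahead of it.

1. Defrost under refrigeration, and leave the body cavities closed until the joints are done.
2. Choose the two worst joints and an apparently healthy opposite one. Take the healthy one first.
3. At every site, remove dirt and **apply 70% alcohol**. Wait until the fur is completely dry, and clear away the bottle and wipes.
4. Flame for 2–4 seconds and cut with an unused sterile blade.
5. Rub the synovial membrane, avoiding the skin, and submit the swab that day.

With heat alone, more than half your cultures could be mixed. With both treatments, still allow for a quarter to a third. These are tentative expectations borrowed from piglets, so count your own, keeping toes separate.

Staphylococci are convincing if they grow abundantly and pure from damaged joints and are much rarer in healthy ones. If the frequencies are similar, request histology.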